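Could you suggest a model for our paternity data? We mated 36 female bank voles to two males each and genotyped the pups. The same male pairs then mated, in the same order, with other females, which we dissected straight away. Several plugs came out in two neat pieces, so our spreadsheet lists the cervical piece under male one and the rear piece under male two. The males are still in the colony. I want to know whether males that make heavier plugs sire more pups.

Replace your predictor before fitting anything. Even after a neat break, the cervical piece can contain both males' material, leaving only part of the second male's plug behind it. Your spreadsheet would then credit male one with his rival's material, by an amount that weighing cannot reveal.

Set both males' masses to missing for these plugs, and report how many you excluded. Rest every male for at least a week, mate him singly with a fresh female, and weigh that plug. Then model paternity share against these masses, which each belong to a known male.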